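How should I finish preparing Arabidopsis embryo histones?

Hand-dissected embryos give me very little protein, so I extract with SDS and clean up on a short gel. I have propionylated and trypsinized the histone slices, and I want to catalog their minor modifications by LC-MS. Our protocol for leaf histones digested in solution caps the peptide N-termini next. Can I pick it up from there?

Best answer: If that protocol uses 1% phenyl isocyanate for 60 minutes, strengthen it. It leaves some gel-extracted peptide uncapped, shrinking the very peaks you need for minor modifications. More time by itself is not an established fix. After an acid-free extraction, combine 10 µl of peptides buffered at pH 8.5 with 3 µl of fresh 5% (v/v) phenyl isocyanate in acetonitrile, using a fume hood. React at 37 °C for 90 minutes. Support for this is narrow, so put some leaf histones through the gel workflow first and look for uncapped forms.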